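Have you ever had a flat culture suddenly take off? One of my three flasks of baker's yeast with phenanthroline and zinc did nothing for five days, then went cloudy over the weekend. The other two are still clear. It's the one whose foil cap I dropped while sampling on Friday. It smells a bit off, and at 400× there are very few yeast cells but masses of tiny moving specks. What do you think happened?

Almost certainly bacteria got in when the cap was dropped on Friday. Masses of specks much smaller than yeast, an off smell and two clear sister flasks all fit. Tiny particles jiggle by Brownian motion anyway, but specks swimming across the field in different directions are convincing. Resistant yeast can make a flat culture take off late, but you would then see plenty of budding cells. Here, the stalled yeast left the nutrients available to anything that tolerated the treatment.

Record that flask as contaminated, exclude its readings from Friday onwards, and autoclave it without sniffing it again. If you want confirmation first, a Gram stain is quickest, or streak a loopful on nutrient agar for a day or two at 30 °C. Check the other two under the microscope as well, since they were probably sampled in the same session.

Next time, keep spare sterile foil caps beside you and include an uninoculated flask that you sample like the others. Chloramphenicol at about 35 µg/mL in every flask is a fallback if contamination recurs.

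The two clear flasks are your real result so far. If the zinc was meant to restore growth, try a zinc series at a lower phenanthroline concentration, alongside untreated and zinc-only controls to show that the inoculum is healthy and the zinc itself is tolerated. Zinc might also keep cells alive without letting them grow, though that is uncertain in yeast. To check, wash a sample from each clear flask into plain medium and compare regrowth over about four days with identically handled phenanthroline-only cells.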